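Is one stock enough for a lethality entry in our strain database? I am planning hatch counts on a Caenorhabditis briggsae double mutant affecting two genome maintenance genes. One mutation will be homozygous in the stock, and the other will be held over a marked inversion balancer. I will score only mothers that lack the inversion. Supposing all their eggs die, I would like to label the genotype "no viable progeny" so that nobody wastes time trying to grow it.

I would put that label on the stock only, with the inversion named. Picking mothers that lack a balancer does not guarantee that their origin is irrelevant. In C. elegans, slx-1; him-6 mothers from an nT1 stock leave no viable progeny, while those from an hT2 stock hatch roughly 15–20% of their eggs and found lines that can be maintained. Whether the balancer or something else in the background is responsible, the useful check is the same, because outcrossing and rebuilding addresses both. Scoring extra plates from your existing stock addresses neither.

Your species and inversion might show no such discrepancy. To check, outcross the mutations, obtain heterozygotes without the inversion, and genotype their offspring to find double homozygotes. If you cannot manage without a balancer, try another one. Count about ten complete broods next to broods from the original stock, then see whether any larvae grow up and reproduce.

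Give the genotype your label if both derivations yield nothing. If the new line breeds, deposit that line and list both results.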